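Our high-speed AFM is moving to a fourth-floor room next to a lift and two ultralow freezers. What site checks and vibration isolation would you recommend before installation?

I'd budget for an active isolation platform on a rigid stand inside an acoustic enclosure, but survey the room before buying anything.

1. Get the manufacturer's vibration and noise limits. Without them, VC-D (about 6 µm/s RMS in third-octave bands) is a reasonable floor target.

2. Record vibration on three axes, from about 1 to 100 Hz, for 24 hours. Include lift journeys and both freezers starting, since averages hide these events.

3. Compare several positions, favouring those near a column or structural wall, away from the lift shaft.

4. Move the freezers if possible, as they add heat and noise as well as vibration. Otherwise, put them on isolation mounts, as far away as you can.

5. Log sound and temperature, aiming for below about 50 dBA and less than 0.5 °C change per hour. Check low-frequency rumble too, and redirect air vents.

6. Use a separate electrical circuit with an online UPS to handle dips from motor starts.

Active isolation suits upper floors because air tables can amplify building motion around 1 to 3 Hz. A passive table is enough if the survey shows little there. If predicted vibration after isolation still exceeds specification, request a ground-floor room.

Before moving, record height noise on mica at zero scan size, then repeat with identical settings as your acceptance test.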